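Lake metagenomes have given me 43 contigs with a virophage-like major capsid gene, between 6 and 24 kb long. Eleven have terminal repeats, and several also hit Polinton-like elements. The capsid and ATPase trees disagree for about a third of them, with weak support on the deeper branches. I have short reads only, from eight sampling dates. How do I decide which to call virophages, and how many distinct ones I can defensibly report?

Call virophages by capsid placement and gene content, then count species-level clusters.

1. Screen with the ICTV virophage HMMs and Polinton-like profiles. Seek all four core genes: major capsid, penton, ATPase and cysteine protease.
2. Accept contigs with supported placement among virophage capsids and at least three core genes, labelling the rest candidates. Shared ATPase, polymerase or integrase hits cannot decide it.
3. Ignore weakly supported tree conflicts. Check strong ones for chimeras using read pairs and coverage across dates.
4. Cluster at 95% identity over 85% of the shorter contig. Your defensible minimum counts only clusters with overlapping capsid regions, so fragments aren't counted twice.
5. Check repeats by read mapping, and run CheckV for completeness and host flanks.

Report accepted clusters, putatively complete genomes and candidates separately.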